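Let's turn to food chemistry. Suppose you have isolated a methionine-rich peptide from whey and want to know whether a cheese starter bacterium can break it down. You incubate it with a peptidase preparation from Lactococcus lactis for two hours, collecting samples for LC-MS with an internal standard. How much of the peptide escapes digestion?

Following the original mass alone counts oxidation as digestion. Methionine can gain oxygen without the chain breaking, and close to half your peptide may end up that way. So record the full-length ions at plus 16 and plus 32 daltons too. Add their areas to the unmodified area, divide by the internal standard, and compare with time zero. Do this for every sample, because a tube lacking peptidase may oxidize less. Why enzyme preparations might differ is poorly understood, so let the digest itself tell you how much has oxidized.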